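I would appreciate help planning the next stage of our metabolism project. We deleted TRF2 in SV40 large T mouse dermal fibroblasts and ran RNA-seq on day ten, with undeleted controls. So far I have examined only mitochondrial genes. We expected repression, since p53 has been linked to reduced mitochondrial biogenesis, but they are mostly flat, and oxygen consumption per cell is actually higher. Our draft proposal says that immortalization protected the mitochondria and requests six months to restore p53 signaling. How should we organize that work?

What stands out is that your cells have had up to ten days of telomere uncapping with p53 merely inhibited. Large T can keep p53 quiet enough for routine growth yet fail to contain a signal that strong. The pathway you propose to restore may already be active, so settle that before committing six months.

1. Confirm that the line has no Trp53 deletion or inactivating mutation. If it is intact, expect Cdkn1a and the wider target set to be clearly induced, with a less predictable rise in Mdm2.
2. Return to the full RNA-seq table, which is the decisive step. Order genes by signed test statistic and run enrichment with Hallmark p53 and a senescence set. Require support from Mdm2 and Gdf15, as other pathways can also raise Cdkn1a.
3. Quantify those transcripts by qPCR relative to your undeleted cultures. Blot for declining TRF2 and RAP1, and assay colony formation. Deleted cells should form few or no colonies, whereas escapers could have expanded by day ten and weakened every expression difference.
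4. Rewrite the proposal according to the outcome. If the targets are up, say that mitochondrial transcripts were largely unchanged despite p53 target induction. If they are flat despite efficient deletion and little escape, inhibition by large T becomes a reasonable hypothesis to test.
5. Recalculate respiration as oxygen consumption divided by citrate synthase activity from the same number of cells. Arrested fibroblasts enlarge, so your increase may disappear once mitochondrial mass is accounted for.
6. Repeat the key mitochondrial measurements in matched, nonimmortalized fibroblasts. I would make this the proposal's first experiment, because partial dampening by large T remains possible even when targets rise.

My prediction has a narrow evidence base and gives you a direction only. If you later want to claim that the induction depends on p53, you will need to remove p53 and test that directly.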